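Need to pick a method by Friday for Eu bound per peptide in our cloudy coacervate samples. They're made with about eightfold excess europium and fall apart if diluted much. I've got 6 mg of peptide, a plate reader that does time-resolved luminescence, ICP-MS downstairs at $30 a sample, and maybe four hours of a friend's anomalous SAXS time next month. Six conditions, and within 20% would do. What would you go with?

I'd spin down the coacervate and measure Eu in the unwashed dense phase by ICP-MS. Nothing gets diluted until the phases are separated, and 20% is realistic. Measuring only supernatant depletion is riskier, because with eightfold excess you subtract two similar numbers.

1. Prepare six conditions in triplicate at about 0.25 mg each, keeping your usual concentrations. That leaves 1.5 mg for a pilot and repeats.

2. Equilibrate in small preweighed tubes, then spin at about 10,000 g for 10 minutes at the preparation temperature. Remove and save the clear supernatant, spin again briefly, and draw off the last drop. Weigh without rinsing.

3. Dissolve the dense phase in a known volume of dilute HCl and measure peptide and Eu in that same solution. Use absorbance at 280 nm if you have Trp or Tyr, or fluorescamine on a buffered aliquot if you have a free amine, with your own peptide as the standard. Digest the ICP aliquot in nitric acid and dilute to 2% acid.

4. Subtract trapped free Eu, estimated as supernatant concentration times retained liquid volume. The wet weight gives an upper limit on that volume. If the correction is under about 10%, a rough estimate is enough.

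5. Submit 18 dense phases, six pooled supernatants, your Eu stock and two peptide-free controls, for about $810. The controls reveal Eu precipitating or sticking to tubes. Avoid phosphate and stay below about pH 6.5 if your conditions allow.

Try one condition before Friday. If the dense phase is too small to handle, use larger duplicates. Supernatant depletion becomes a good alternative if at least a quarter of the Eu leaves solution, provided you also measure the remaining peptide.

To cut costs, read the dissolved samples by time-resolved luminescence in enhancement solution, with matched standards and a few ICP checks. Intact droplets won't give a reliable count because brightness depends on coordination. I'd save the SAXS time for structure on one or two conditions.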